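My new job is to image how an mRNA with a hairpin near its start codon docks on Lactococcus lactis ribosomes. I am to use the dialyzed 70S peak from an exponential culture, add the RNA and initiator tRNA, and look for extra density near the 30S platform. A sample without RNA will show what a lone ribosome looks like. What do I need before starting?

I need to know that those ribosomes really are alone. It is tempting to trust growing cells and a 70S peak, yet that combination gives plenty of 100S dimers on grids in one L. lactis strain, and possibly in others. The long hibernation promoting factor, HPF, pairs ribosomes through their small subunits, which is also where I will be looking for RNA. I could mistake part of a neighbor for my hairpin.

So I will freeze the dialyzed stock by itself and go through a few hundred ribosomes in open areas of ice. I will call something a dimer only when the 30S subunits are joined, and I will make sure the 2D averages show that junction.

A handful of dimers would just be a background to report. A large share would disqualify the stock as my monomer control, and I would try ribosomes from an HPF knockout for both samples. The old stock could go to anyone needing dimer particles.

The RNA stays in the freezer until I have that count.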